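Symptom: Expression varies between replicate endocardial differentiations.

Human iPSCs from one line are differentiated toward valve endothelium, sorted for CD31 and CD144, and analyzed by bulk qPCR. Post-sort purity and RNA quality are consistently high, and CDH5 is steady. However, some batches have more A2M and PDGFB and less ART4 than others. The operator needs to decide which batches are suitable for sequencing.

Likely cause: Reading these batches as poorly matured valve cells could mistake a change in composition for a change within cells. Vascular endothelium also passes a CD31/CD144 gate, contributing A2M and PDGFB while diluting ART4.

Remedy: Sort the subtypes apart in every batch.

1. Add antibodies against extracellular parts of LEPR and CLDN5. Verify them on living cells, including a vascular control, because antibodies to the CLDN5 tail give false negatives.
2. Within viable CD144+ singlets, set both thresholds using fluorescence-minus-one tubes.
3. Keep LEPR+ CLDN5− cells as the endocardial sample. Divert the vascular CLDN5+ cells to another tube and log their percentage.
4. Repeat the qPCR. ART4 should follow the endocardial sample, A2M and PDGFB should follow the vascular one, and CDH5 should appear in both.

Cautions: Avoid selecting cells or rejecting batches on NPR3, which marks chamber endocardium and misses valve endothelium. The recommended gate retains both, so it establishes endocardial enrichment only. It has had little testing across lines, so confirm step 4 on a small batch before sequencing.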